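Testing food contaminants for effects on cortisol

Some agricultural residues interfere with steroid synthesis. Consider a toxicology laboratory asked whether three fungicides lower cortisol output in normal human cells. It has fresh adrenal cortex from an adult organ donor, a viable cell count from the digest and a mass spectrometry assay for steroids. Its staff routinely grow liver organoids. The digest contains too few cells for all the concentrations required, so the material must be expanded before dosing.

Expand these cells floating, without matrix. Coat 24-well plates with 1.6% Pluronic F-127 for two hours, wash twice with PBS, and seed about 30,000 cells per well in organoid medium containing WNT3A, R-spondin1, EGF and FGFs. Dose by passage three, after which expansion declines sharply.

The Matrigel domes used for liver transfer poorly, because adult adrenocortical cells grow adherently in them and most disappear at passaging. These cells form organoids by aggregating, which gel probably obstructs. Evidence is limited, so check any preferred matrix by comparing post-passage recovery on spare cells.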